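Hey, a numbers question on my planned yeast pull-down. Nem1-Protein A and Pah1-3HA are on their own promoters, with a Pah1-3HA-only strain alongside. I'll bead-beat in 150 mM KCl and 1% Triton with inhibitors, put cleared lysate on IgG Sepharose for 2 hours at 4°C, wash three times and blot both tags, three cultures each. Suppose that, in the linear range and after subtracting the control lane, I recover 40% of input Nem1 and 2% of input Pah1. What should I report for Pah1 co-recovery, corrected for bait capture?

Let's put the two recoveries side by side. We caught 40% of the bait and 2% of the prey. If captured Nem1 is representative, catching all of it would bring down 0.02 divided by 0.40, or 5%, of the Pah1.

That correction works best for soluble, stable complexes, so we should ask how this pair fits. Nem1 is a membrane protein, and some may be lost during clearing. However, 1% Triton is a reasonable way to solubilise it, and using cleared lysate as the input keeps both recoveries on the same basis. Captured and uncaptured Nem1 would have to carry very different amounts of Pah1 to upset the scaling, and nothing here suggests that.

Stability is less assured, because Pah1 is a substrate of the Nem1-Spo7 phosphatase. Binding could change severalfold during dilution, two hours on beads and three washes. That prevents us from reading the result as occupancy in living cells, but co-recovery describes what survives the procedure, so our number holds.

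Finally, Protein A can bind the blotting antibodies and appear on the HA blot, which the control strain wouldn't reveal. Tagged Nem1 runs well below full-length Pah1-3HA, though, so it shouldn't contaminate that band.

We should report 5% Pah1 co-recovery, normalised to bait capture, alongside the underlying 2% and 40%. Calculate it for each culture and give the mean and spread, describing it as recovery from cleared lysate under these conditions.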